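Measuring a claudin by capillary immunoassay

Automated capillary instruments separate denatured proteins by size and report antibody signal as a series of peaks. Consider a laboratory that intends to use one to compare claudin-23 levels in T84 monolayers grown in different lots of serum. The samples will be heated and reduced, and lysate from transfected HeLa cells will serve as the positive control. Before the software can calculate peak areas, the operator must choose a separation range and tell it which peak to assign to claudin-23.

Assign the peak by knockdown, with the entire trace in view. Choose a separation range spanning roughly 15 to 250 kDa. Run T84 cells carrying each of two independent shRNAs alongside a non-silencing control, matched for confluence and differentiation. Split each lysate, boiling half and warming half to 37 °C, and select the peak that shrinks with both shRNAs. If it lies high only in the boiled halves, suspect aggregation and omit boiling. If no peak shrinks, confirm silencing by qPCR before abandoning the antibody.

Centering the integration window on the positive control can miss the endogenous protein altogether. On conventional blots, claudin-23 from transfected HeLa cells runs at the predicted 32 kDa, whereas that from boiled, reduced T84 lysates runs at about 130 kDa. The cause is unresolved, and the position in a capillary has to be found directly. The control demonstrates antibody recognition without fixing that position.

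Set the window around the knockdown-sensitive peak, record its apparent mass and the sample preparation, and keep both the same for every serum lot.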